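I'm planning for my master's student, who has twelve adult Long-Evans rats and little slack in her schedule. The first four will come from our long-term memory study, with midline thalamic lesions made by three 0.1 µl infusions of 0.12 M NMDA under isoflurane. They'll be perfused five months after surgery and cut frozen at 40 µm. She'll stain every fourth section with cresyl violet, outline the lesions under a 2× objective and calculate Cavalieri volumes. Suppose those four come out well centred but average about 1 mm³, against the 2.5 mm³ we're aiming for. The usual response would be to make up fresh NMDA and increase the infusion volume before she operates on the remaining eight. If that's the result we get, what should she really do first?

Weak NMDA or a partly blocked needle could produce small lesions, but good centring says nothing about either, and the measurement needs examining before the dose changes. Every fourth 40 µm section gives 160 µm spacing, enough for several profiles through a lesion about a millimetre across. Isoflurane can dampen excitotoxicity, but it is routinely used for successful lesions and would be shared by all the animals. Frozen sections shrink mainly in thickness, which does not affect a Cavalieri estimate based on the cutting interval.

The five months matter more. Neurons killed by NMDA die within days, microglia clear the debris over the following weeks, and the remaining glial scar contracts. Neighbouring thalamus moves inwards and the third ventricle may widen. By perfusion, much of the destroyed territory may no longer exist as anything that can be outlined. At 2×, a thin scar or neuron-poor tissue full of glial nuclei is also easy to underestimate, although laboratories differ on whether, and by how much, cresyl violet outlines understate such lesions. A residual 1 mm³ could therefore represent an original lesion near the target, although it could also reflect a small one.

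Those possibilities call for opposite actions. If the lesions were already adequate, larger infusions would risk damaging adjacent nuclei in all eight remaining rats, with little time to replace them. Fresh NMDA is harmless, but cannot resolve the question.

She should first use the existing sections to measure what survives. That means outlining the spared target nuclei and surrounding thalamus between fixed landmarks, confirming neuronal boundaries at higher power, and estimating the loss against similarly processed, age-matched intact brains, ideally shams from the memory study. The infusion volume should stay unchanged unless that comparison shows substantial sparing of the target. There is good reason to expect five-month outlines to understate the damage, though whether this explains the whole shortfall is uncertain.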